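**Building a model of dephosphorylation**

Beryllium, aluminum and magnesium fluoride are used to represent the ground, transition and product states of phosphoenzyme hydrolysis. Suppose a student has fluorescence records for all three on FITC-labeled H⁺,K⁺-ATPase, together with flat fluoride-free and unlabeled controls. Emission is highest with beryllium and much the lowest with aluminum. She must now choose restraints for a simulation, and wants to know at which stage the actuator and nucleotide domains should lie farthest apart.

These records cannot place maximum separation at the transition state. Aluminum fluoride can strongly quench the label regardless of conformation, and controls missing either dye or complex cannot reveal that. The simulation could therefore inherit a fictitious opening.

Take the aluminum state's restraints from structural data. For the other two, calculate 100 × (plateau − baseline)/baseline and compare with true E2P, formed using 5 mM MgCl₂ and 5 mM phosphate. An E2P-like rise with beryllium and a fall with magnesium fluoride suggest separation by the product stage, but supply no distances.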